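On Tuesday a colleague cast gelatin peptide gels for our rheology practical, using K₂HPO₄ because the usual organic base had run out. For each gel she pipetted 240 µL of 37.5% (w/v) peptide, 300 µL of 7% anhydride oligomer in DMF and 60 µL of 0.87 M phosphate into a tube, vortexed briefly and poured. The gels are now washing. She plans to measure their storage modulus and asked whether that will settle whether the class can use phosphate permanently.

Her amounts are right, but these gels would be an unfair test of phosphate. A single brief vortex suits the organic base. Strong K₂HPO₄, however, creates a white precipitate in the peptide solution, and this needs time and agitation to disappear. In her tubes the oligomer was already reacting during that time. The likely outcome is an uneven network with a low modulus, which could lead her to reject a usable base.

She should recast, letting the precipitate come and go before any cross-linker is present.

1. Put the 240 µL of peptide and 60 µL of phosphate in a tube by themselves. This makes a premix of 30% peptide and 174 mM phosphate.
2. Mix thoroughly for no less than 30 s. Hold the tube to the light, and continue until no flecks or haze remain.
3. Add the 300 µL of oligomer, which halves both concentrations, and start the clock.
4. Vortex for 5 s and pour without delay.

The class handout should make a clear tube the condition for moving past step 2. It should also warn students against holding back phosphate when they see white, because the amines need the base to stay unprotonated and able to react. K₃PO₄ is no substitute, as weaker gels are to be expected with it even after premixing.

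Gelation will be about threefold slower, so she should establish pouring and demoulding times on a spare disc before planning the session. When the organic base is back in stock, she should make controls with it and compare the washed gels for swollen storage modulus, water content and dry mass corrected for salt. Broad agreement would justify the switch.

The advice on mixing has only slim experimental backing, and the objection to adding phosphate last is reasoned from the mechanism. Measuring Tuesday's gels beside the recast ones will let her check it.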